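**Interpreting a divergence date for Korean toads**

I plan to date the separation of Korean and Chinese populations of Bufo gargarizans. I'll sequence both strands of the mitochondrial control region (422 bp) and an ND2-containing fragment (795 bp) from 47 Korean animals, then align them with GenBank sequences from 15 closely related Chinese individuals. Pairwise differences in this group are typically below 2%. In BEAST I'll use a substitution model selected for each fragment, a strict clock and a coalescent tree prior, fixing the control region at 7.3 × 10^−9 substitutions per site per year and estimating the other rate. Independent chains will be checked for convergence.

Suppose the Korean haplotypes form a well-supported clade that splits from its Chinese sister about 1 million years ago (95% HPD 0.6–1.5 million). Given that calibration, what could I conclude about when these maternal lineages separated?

The obvious reading is that the Korean and Chinese maternal lineages last shared an ancestor about a million years ago, in the Pleistocene.

That could be undone if repeated substitutions at the same sites had erased much of the divergence, or if the lineages evolved at rates too different for a strict clock. Your calibration implies roughly 1.5% pairwise divergence per million years, or about six differences across the control region fragment. At that depth, repeated hits are few and the substitution model can account for them. Such closely related toads are also unlikely to differ much in rate. The small number of differences limits precision, but the width of your interval already reflects that.

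The straightforward reading therefore holds. Given the fixed rate, you could conclude that the sampled Korean lineage separated from its Chinese sister about 1 million years ago, with 95% posterior probability between 0.6 and 1.5 million years. That places the split in the Early to Middle Pleistocene, long before the last glaciation.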